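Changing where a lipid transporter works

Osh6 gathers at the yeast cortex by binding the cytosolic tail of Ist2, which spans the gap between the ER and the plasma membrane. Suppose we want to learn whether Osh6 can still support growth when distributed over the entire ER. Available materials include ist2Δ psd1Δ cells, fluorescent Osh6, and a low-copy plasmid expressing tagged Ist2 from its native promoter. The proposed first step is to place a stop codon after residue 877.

Use a separate ER protein to carry the binding site, and keep the truncation only for comparison. Removing residues 878–946 does not reliably release Ist2 into the general ER. The protein can mislocalize and appear to aggregate, seemingly because its disordered tail needs attachment at both ends. Failure to grow would then say little about Osh6's position. Adding a prenylation anchor rescues Ist2, but also restores tethering.

Fuse Ist2 residues 704–761 to the cytosolic side of a well-behaved ER resident. This graft is untested, so try several carriers and spacers. About 25 to 40 residues between the membrane anchor and the binding region is a reasonable start, since a site close to the ER recruits poorly.

Laboratories disagree on how such constructs behave, so image yours in the null background beside full-length Ist2 and an ER marker. Look for a nuclear ring, and redesign anything consistently faint or punctate. Next, verify Osh6 recruitment against a binding-site mutant. Only then interpret growth without ethanolamine, supported by a phosphatidylserine reporter.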